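Medium from blood cells treated with alpha-1-antitrypsin is used to dampen an inflammatory signal in other cells. It works with some commercial preparations and barely at all with others, at equal protein concentration, probably because purification leaves different amounts of a free thiol. Products sold under one name can thus differ in precisely the respect that cells detect.

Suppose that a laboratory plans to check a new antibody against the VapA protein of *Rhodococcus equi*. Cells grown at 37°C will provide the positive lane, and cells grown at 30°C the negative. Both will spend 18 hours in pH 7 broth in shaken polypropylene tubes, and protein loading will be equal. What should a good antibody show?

The negative control has living cells in prolonged contact with a product chosen by name alone. Wherever this happens, unlisted differences in manufacture can decide the response. The tube corresponds to the antitrypsin preparation, although no property comparable to the thiol has been identified for measuring. A good antibody should give a band at 37°C, but depending on the tubes it may give one at 30°C too, and be wrongly rejected as nonspecific.

Certain plastic vessels induce vapA at a temperature that normally represses it, and one lot may do so while the next does not. Grow starters and final cultures in glass, where the 30°C lane should have no detectable VapA. Before substituting plastic, run several tubes of that lot beside glass at 30°C, with equal fill and shaking, and require agreement.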